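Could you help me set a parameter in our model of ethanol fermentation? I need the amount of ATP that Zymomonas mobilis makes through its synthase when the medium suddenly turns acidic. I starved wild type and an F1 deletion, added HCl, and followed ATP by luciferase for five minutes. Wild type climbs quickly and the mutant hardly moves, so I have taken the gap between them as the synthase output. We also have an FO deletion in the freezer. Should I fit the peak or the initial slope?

Hold off on either fit, because that gap may overstate the synthase's output. A starved F1 deletion can also lose much of its substrate-level ATP production, so it could stay flat whatever causes the wild-type rise. An FO deletion with working metabolism can still gain ATP after acid, despite having no proton channel. Your parameter would absorb any such contribution.

Here is what I would do.

1. Revive the FO deletion. Zymomonas is polyploid, so confirm that neither mutant retains a wild-type allele. Grow all three strains near pH 6 with matched aeration, since the mutants need oxygen and tolerate acid poorly.
2. Starve them for about three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate.
3. Transfer to 10 mM phosphate and divide every batch in three. Give one portion HCl titrated to lower the pH by 3.5 units, one a mock addition, and one 5 mM glucose. The glucose portion matters most, because it tests ATP production that needs no synthase. Viable counts and sequencing cannot do that.
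4. Record absolute ATP per biomass as well as fold changes. Calculate R(t) = [ATP(t) − ATP(0)]pulse − [ATP(t) − ATP(0)]mock.
5. Read the glucose results first. If a mutant falls well short of wild type, its flat acid trace is inconclusive and must not be subtracted.
6. For a mutant that responds normally, calculate R(wild type) − R(mutant) after acid. Report its remaining rise separately as unexplained.
7. Cross-check ATP hydrolysis in washed membranes, including wild type given 100 µM DCCD for 30 minutes. Expect almost none without F1, and perhaps half without FO or with DCCD. Hydrolysis does not demonstrate synthesis.

Since you need an amount, use the peak of the difference from step 6 as a provisional net gain. Evidence on these mutant behaviors is limited, so let your own glucose results choose the blank. If neither mutant passes, leave the parameter undetermined.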